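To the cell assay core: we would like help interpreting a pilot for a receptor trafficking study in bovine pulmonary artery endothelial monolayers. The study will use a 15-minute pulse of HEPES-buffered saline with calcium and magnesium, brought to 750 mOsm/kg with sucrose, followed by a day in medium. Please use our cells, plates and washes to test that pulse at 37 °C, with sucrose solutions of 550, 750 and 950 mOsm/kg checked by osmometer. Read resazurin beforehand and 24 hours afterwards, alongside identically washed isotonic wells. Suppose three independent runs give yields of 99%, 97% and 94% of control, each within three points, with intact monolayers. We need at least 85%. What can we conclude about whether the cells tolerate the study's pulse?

Start with how closely the pilot matches your study. It uses your cells, plates and washes, with the intended fifteen-minute pulse at 37 °C and the same day of recovery. At 750 mOsm/kg the yield is 97% of control, and even three points lower leaves it well above your 85% requirement. On its face, that is a pass.

For that reading to fail, something would have to hide a loss of more than about a tenth of the cells. The best candidate is resazurin itself, which measures reducing activity rather than cell number. Stressed survivors might reduce more dye, or a crowded well might exhaust it and flatten the differences. Yet substantial loss from an endothelial monolayer would tend to leave gaps or rounded cells, and these monolayers are intact. The gentle decline from 99% to 94% also fits a mild stress, whereas compensation would have to cancel the damage rather neatly at each strength.

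Could regrowth conceal early deaths? Confluent endothelial cells divide slowly, and your requirement concerns the yield after a day in any case. Uneven seeding is covered by the reading taken beforehand, and washing losses are matched in the isotonic wells. The osmometer rules out a solution that was accidentally too weak, while three independent runs make a lucky preparation unlikely.

The 950 mOsm/kg result is especially useful. A considerably harsher pulse still clears your threshold, so the working condition is unlikely to sit at the edge of a sudden collapse. This makes physical sense, since sucrose stays largely outside the cells and briefly shrinks them, while calcium and magnesium support their attachments. The pulse should disturb endocytosis while it lasts, but that is presumably its purpose and is separate from tolerance.

You can conclude that these cells tolerate the 750 mOsm/kg pulse by your stated criterion, with little or no loss of viable yield at 24 hours. I am highly confident in that reading, and would proceed with the study as designed without any further tolerance testing.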